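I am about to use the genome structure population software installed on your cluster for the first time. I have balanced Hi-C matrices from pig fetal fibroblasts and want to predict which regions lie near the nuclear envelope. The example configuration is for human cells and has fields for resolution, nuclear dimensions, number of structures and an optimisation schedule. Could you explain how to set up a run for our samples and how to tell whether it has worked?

The human example should be a good starting point because the pig genome is similar in size, although exact field names depend on the package.

1. Replace the genome with the assembly used for mapping, probably Sscrofa11.1. Specify two copies of the 18 autosomes plus XX or XY, omitting mitochondria and unplaced scaffolds.

2. Use 200 kb resolution, or 500 kb to 1 Mb for sparse data. Keep trans contacts, and check whether balanced counts need converting to probabilities.

3. Measure nuclear dimensions from DAPI stacks of 30 to 50 cells. Fibroblast nuclei are flat, so use an ellipsoid, checking the units and whether the fields expect semi-axes.

4. Test with 50 to 100 structures to estimate memory and time, then run 1,000 twice with different seeds.

5. Extend the example's optimisation schedule if needed so that the trans probability cutoff reaches about 0.002 at 200 kb, adding intermediate steps if violations remain high. Rare trans contacts collectively position chromosomes, so stopping near 0.01 can misplace regions despite few violations. Other resolutions, packages or noisy maps may need another value, so compare radial profiles across the last cutoffs.

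A successful run satisfies nearly all restraints, reproduces the input contacts and gives radial profiles that agree between seeds, ideally with correlations above 0.9. Gene-poor B compartment regions should generally lie outward. If they don't, check contact scaling, the trans cutoff, nuclear volume and poorly covered bins first.

Report how often each region lies near the envelope, using distance to the surface because distance from the centre misleads in flat nuclei. Hi-C alone can predict lamina association poorly in such nuclei, so confirm key predictions with FISH or lamin B1 mapping.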